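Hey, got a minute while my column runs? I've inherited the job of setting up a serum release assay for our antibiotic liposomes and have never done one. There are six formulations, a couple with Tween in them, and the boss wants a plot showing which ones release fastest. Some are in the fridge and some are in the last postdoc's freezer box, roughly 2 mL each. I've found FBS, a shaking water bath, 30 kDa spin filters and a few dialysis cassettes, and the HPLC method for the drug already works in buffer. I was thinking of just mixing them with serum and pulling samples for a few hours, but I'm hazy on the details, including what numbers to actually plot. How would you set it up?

Your plan works, provided you separate released drug from liposomes at each time point. Check the freezer samples first, though. Freezing can rupture liposomes or change their release, so you could end up ranking storage history. If the drug is ciprofloxacin, freezing can crystallise it inside, so even a Tween formulation may give just a burst and then release slowly. Check which Tween was used, too, as 80 can clump these liposomes on freezing despite sucrose, while 20 tends not to. Other drugs and lipids may differ, so inspect on thawing and thirty minutes later, rejecting any with deposits or growing cloudiness. Measure size and free drug for all six, find out their ages, and remake or flag any frozen ones unless they were designed for it.

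I'd dilute each about 1:20 into prewarmed 50% FBS in HEPES-buffered saline, pH 7.4, and shake gently in capped tubes at 37°C. Match lipid concentrations and use one serum lot. Triplicate 2 mL incubations cost just 300 µL per formulation. Take 200 µL at 0, 0.5, 1, 2, 4, 8 and 24 hours, chill it and spin promptly through the 30 kDa filters, collecting only a small fraction as filtrate. That's 126 filters, so pilot one Tween formulation and one without before committing.

Before that, spike free drug into the serum mix and filter it, because protein-bound drug stays behind and some may stick to the membrane. Standards prepared this way correct for both and reveal interfering HPLC peaks. Incubate a spike for 24 hours to check drug stability too. For total drug, add three volumes of methanol to an unfiltered sample, spin out the protein and confirm recovery. If filter recovery is poor, try small size-exclusion columns. The cassettes are a last resort, since their diffusion lag can hide fast release.

Plot mean percentage released, with SD, against time. Calculate it as 100 × (free at time t − free at zero) / (total − free at zero), and report the initial free fraction separately, so drug that leaked on thawing isn't mistaken for fast release. Take that zero from a matching dilution in cold buffer, because the Tween formulations may burst as soon as they meet serum. For your boss's ranking, add a bar chart of release at four hours, or time to 50% if they all get there.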